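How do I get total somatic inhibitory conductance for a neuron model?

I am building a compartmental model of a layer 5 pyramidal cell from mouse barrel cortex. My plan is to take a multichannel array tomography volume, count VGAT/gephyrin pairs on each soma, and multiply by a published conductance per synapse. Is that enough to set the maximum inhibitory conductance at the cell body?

About a fifth to a third of inhibitory synapses on these somata have no detectable gephyrin, so your count would pull the modelled conductance down with it. Count sites with GAD, VGAT and synapsin together on two or more consecutive sections and GABA-A α1 adjacent on at least one. That rule comes from practice, without a direct comparison behind it, and overlooks α1-negative synapses. Since labs report different results, score gephyrin afterwards to see how much it misses in your volume. Multiply your conductance per synapse by the receptor-based count.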